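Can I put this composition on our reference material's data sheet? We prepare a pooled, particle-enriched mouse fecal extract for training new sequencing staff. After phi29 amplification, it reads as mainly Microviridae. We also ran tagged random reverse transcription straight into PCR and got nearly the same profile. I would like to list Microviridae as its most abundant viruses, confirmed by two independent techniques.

List those figures only as read shares for each protocol. Your second technique also recovers single-stranded DNA without a dedicated second-strand reaction, and it may favor Microviridae as strongly as phi29 does. Tagged primer surviving into the PCR is a plausible reason. Swapping enzymes therefore has not ruled out an artifact.

The evidence is mixed across laboratories and may not extend to mice, so test your material. Spike an aliquot with equal copy numbers of similarly sized single- and double-stranded DNA controls, run both workflows, and see whether the single-stranded control is overrepresented.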